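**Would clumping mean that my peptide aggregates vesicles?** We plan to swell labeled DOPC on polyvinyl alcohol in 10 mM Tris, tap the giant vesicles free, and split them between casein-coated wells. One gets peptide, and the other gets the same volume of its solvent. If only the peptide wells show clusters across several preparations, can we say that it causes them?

**Best answer:** A solvent effect is the standard objection, and your matched well answers it.

It is also sensible to ask whether harvesting could create the appearance you're scoring, since things grown crowded together may detach together. For DOPC, that happens at around 150 mM NaCl, where vesicles form attached hemispheres and tapping releases them in bunches. Your swelling buffer is just 10 mM Tris, in which they grow as separate, closed spheres and come off singly.

So yes, that result would support the conclusion that the peptide clusters vesicles under these conditions, though it wouldn't show how. Tap gently as planned, divide the suspension with a cut tip, and compare the wells after equal incubation times.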